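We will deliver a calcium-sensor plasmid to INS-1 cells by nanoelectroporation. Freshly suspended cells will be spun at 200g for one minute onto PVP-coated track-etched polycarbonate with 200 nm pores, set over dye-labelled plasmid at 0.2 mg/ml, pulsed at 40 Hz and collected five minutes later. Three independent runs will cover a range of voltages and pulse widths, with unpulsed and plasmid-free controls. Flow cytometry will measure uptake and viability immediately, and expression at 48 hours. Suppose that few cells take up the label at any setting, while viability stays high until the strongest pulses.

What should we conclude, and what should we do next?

Low uptake with good survival would not yet show that INS-1 cells resist this method, or that the useful voltage window is too narrow. Nanoelectroporation depends on the cell lying tightly over a pore, so that the voltage drops across that small patch of membrane. A freshly suspended cell, spun briefly onto a PVP coating that discourages adhesion, may leave a gap through which current escapes. Most cells would then be neither loaded nor harmed. Death at the strongest pulses would not prove good contact, since heating or electrode products could kill loosely settled cells too.

The same pattern would appear if the cells were being opened but the plasmid was not arriving. A plasmid coil is comparable in size to a 200 nm pore and needs electrophoresis to carry it through, so the lower electrode must be negative. Neither the unpulsed nor the plasmid-free control separates failed transport from failed permeabilisation, and a wider voltage sweep probably would not either.

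A label too dim to detect is easier to judge, because appreciable expression at 48 hours would reveal delivery that the first measurement missed. Resting calcium sensors can be faint, though, so absent expression is weaker evidence. The plasmid concentration is reasonable, and five minutes is ample for a process driven mainly during the pulses. Poor contact is my leading suspect, but only by a moderate margin.

Conclude only that this configuration delivers poorly, and repeat one well-tolerated setting, comparing freshly spun cells with cells attached overnight to fibronectin-coated membranes. In parallel wells of each, replace the plasmid with propidium iodide, set the polarity for that positively charged dye, and score entry in cells that a later viability stain shows are alive. If attachment rescues both cargoes, adopt it. If dye enters but plasmid does not, work on DNA transport through the pores. If neither enters attached cells, look to membrane wetting and the voltage actually reaching them.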